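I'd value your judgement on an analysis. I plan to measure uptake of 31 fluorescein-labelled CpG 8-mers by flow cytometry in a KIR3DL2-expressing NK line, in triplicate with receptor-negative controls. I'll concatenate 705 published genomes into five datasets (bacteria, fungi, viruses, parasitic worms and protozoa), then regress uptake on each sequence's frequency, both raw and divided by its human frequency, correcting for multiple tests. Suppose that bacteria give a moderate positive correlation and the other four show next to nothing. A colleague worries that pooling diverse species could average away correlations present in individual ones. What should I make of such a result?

Word frequencies describe a single genome well because its composition is fairly consistent along its length. Your pools lack that property. Protozoa run from roughly 20% GC in Plasmodium falciparum to about 60% in Leishmania, bacteria span a similarly wide range, and viruses differ greatly in CpG depletion. A given CpG 8-mer can therefore vary tenfold or more within a group.

Concatenation gives you a length-weighted average, dominated by large, CpG-rich genomes. If uptake tracks base composition at all, species can correlate in opposite directions and cancel, or simply be swamped. The variation is ample for that, so your colleague's concern holds. With 31 sequences, even an observed correlation of zero has an interval of roughly ±0.35.

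The bacterial result could also reflect composition alone. If it appears only after dividing by human frequency, the denominator may contribute, although four null results sharing that denominator argue against it being the whole explanation.

I would conclude that uptake tracks frequency in this particular bacterial pool, without inferring that the receptor favours bacteria or ignores the other groups. Individual species in those groups may well correlate. Repeat the analysis genome by genome, examine the distribution of coefficients within each group, and check what survives adjustment for the 8-mers' GC content.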